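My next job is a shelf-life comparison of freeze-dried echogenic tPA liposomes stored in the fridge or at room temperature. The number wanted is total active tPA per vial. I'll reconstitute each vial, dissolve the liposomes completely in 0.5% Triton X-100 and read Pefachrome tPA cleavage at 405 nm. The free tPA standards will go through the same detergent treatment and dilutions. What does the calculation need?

These liposomes cause trouble when someone takes the activity of an intact suspension to mean external enzyme. Some tPA that is hidden from plasminogen and PAI-1 still cleaves the small substrate, so the difference between lysed and intact readings, which itself varies across laboratories, can understate the shielded pool.

My job involves no such split. I want the total, and every sample will be fully dissolved before it meets substrate, so the enzyme contributes wherever it sat beforehand. Triton can change tPA's rate, but the standards contain the same amount, and the calibration takes care of that. An ordinary standard curve is the right tool, and I don't need inhibitor tubes.

I'll take initial slopes, subtract the reagent blank and fit slope against concentration for the standards. For each sample, I'll read off the concentration at a dilution within the linear range, then multiply by the dilution factor and the reconstitution volume. I'll report active tPA per vial, with the mean and spread for each storage temperature.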